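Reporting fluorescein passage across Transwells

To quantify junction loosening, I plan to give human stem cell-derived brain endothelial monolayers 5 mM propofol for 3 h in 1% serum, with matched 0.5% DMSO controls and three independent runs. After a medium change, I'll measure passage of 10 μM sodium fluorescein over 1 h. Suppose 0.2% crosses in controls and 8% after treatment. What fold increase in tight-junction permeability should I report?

Sodium fluorescein crosses a monolayer through any watery path available, including junctions, damaged cells and bare patches of filter. Its passage reports on tight junctions only while the cells remain alive and confluent.

That makes it necessary to ask whether the cells survive this dose. At 5 mM, propofol is roughly a hundred times or more above total anaesthetic blood concentrations and several times its water solubility, and 1% serum provides little protein to bind it. Three hours with a saturating amount of this lipophilic phenol is very likely to damage membranes and mitochondria and kill many cells. The DMSO control does not account for that, and changing the medium will not repair the holes. Since an empty filter typically passes only some percent to a few tens of percent of the dye in an hour, 8% is consistent with extensive loss of the cell layer.

Your numbers give a 40-fold increase in fluorescein passage, but you should not report any fold increase in tight-junction permeability from them. Describe the result as barrier breakdown at a probably cytotoxic dose.

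To measure junction loosening, repeat with roughly 10 to 100 μM propofol, confirm survival and coverage with live/dead staining and nuclear counts, and examine occludin or claudin-5 at the cell borders. Then compare permeability coefficients, corrected using cell-free inserts, at doses that leave the monolayer intact.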